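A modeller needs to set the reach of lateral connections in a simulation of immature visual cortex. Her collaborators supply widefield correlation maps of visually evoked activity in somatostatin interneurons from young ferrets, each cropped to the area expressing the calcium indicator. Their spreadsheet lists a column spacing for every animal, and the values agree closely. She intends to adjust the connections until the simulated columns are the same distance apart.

Question 1. What is the usual way to get her target, and what is wrong with it?

Answer. One averages the best wavelengths from a wavelet fit. However, the search picks a winner even when nothing repeats. A broadly correlated map becomes a plateau once cropped, and its edges can drive the fit. Similar outlines can then yield closely agreeing values.

Question 2. What should she do before tuning anything?

Answer. She should fill each animal's outline with a constant correlation and fit it with unchanged settings. If the code subtracts the mean, she should use a smooth, nonperiodic decay with matched noise. She then runs a paired test of real against null wavelengths across animals, obtains a confidence interval for the difference, and inspects the maps for repeating patches.

Question 3. What follows if real and null values are indistinguishable?

Answer. The spreadsheet cannot constrain her connections, because spacing has not been established. Modules might still exist, either hidden by widespread activity or spaced at the null value by coincidence.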